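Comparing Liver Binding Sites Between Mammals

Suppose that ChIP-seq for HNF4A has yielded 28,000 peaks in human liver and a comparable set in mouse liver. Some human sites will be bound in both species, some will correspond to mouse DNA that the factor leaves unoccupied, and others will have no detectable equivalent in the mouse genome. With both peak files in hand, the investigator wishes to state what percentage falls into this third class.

Assign a peak to this class only when two independent alignments both fail to place it. Even permissive liftOver misses many alignable regions, because its chains omit matches that other pipelines find. Run it with minMatch at 0.1, then query the same peaks against Ensembl EPO on matching assemblies, accepting any peak with at least one base aligned to a mouse base. If the sources place A and B of N peaks, with C shared, the non-alignable fraction is 1 − (A + B − C)/N. Take this union even when A equals B, since equal totals can conceal different peaks.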